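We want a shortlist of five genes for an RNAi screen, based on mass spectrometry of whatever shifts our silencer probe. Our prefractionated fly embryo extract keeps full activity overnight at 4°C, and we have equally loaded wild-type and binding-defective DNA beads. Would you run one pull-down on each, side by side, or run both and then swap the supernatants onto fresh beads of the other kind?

**Best answer:** Most people would fear losing activity during a second incubation, but yours lasts overnight.

I'd think more about treating everything on a solid as something deliberately caught. A big surface holds all sorts of molecules through accumulated weak attractions. Electron microscopists meet this when microtubules stick to a grid's plastic film with no specimen on it, even after cold blocking.

Your beads are that film. After one pass, hangers-on could fill all five places. Meanwhile, some real factor lands on mutant beads, so a "wild-type only" filter might drop its gene from your screen.

Do the swap. It takes sticky proteins out of both halves and empties the control of most of the factor. Include titrated poly(dI-dC) and allow about an hour in the cold per round. Mutant followed by wild-type is your experiment, and the reverse is your control. The track record is just one factor, so use gel shifts to verify that only wild-type beads remove your activity. Salt-elute the second beads after identical washes, and choose your five by spectral counts and distinct peptides against the control.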